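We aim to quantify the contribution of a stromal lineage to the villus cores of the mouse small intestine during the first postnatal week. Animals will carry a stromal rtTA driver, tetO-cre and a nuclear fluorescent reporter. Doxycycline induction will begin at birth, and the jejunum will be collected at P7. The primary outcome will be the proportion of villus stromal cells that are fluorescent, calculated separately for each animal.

We will plan on injecting pups at birth in addition to feeding their mothers doxycycline, subject to a small pilot. In first-week lung mesenchyme of Pdgfra-rtTA;tetO-cre;Rosa-tdTomato mice, laboratory experience is that the maternal diet by itself marks far fewer cells. Our tissue, driver and reporter differ, so we need to check whether that advantage carries over. Any missed cells would pull our primary outcome downward.

A few dams will move from standard food to a diet with 625 mg doxycycline per kg at P0 and stay on it until P7. Within each litter, half the pups will receive one intraperitoneal injection of 100 mg/kg at P0, given as 10 µL per gram of 10 mg/mL doxycycline in sterile saline. Their littermates will receive the same volume per gram of saline.

The pilot endpoint will be the percentage of driver-expressing jejunal cells with the reporter at P7. Separate undosed animals of the same genotype will measure background.

The main cohort will receive both injection and diet unless diet alone achieves roughly equal coverage.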